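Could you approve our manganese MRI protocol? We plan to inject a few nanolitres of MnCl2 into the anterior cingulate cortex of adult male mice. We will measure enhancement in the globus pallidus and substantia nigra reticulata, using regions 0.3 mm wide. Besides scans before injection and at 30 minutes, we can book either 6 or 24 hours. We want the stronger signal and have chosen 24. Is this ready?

You are reading a single pulse a day after delivering it, which can understate a response that has already come and gone. For that to happen, removal must overtake supply before you look. It probably does in the locus coeruleus, which enhances by six hours despite its distance and then dims as the injection site empties.

Your two structures behave differently. After this injection, the pallidum and nigra both gain signal between 6 and 24 hours, possibly through synaptic relays. Although they lie nearer the source, the later slot suits them better.

Go ahead with 24 hours. Align and normalise the images, place your regions bilaterally, and report the percentage increase over the 30-minute scan.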